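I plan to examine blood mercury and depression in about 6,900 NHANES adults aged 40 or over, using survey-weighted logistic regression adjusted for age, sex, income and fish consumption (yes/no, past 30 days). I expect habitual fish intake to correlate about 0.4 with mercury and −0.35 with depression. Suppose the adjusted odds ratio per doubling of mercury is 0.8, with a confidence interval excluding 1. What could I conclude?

The detail that matters is the yes/no fish variable. It puts someone who ate fish once last month in the same category as someone who eats it daily, and most adults will answer yes. Within that group, blood mercury, which is largely methylmercury from seafood, still tracks how much fish people eat. Your model therefore leaves much of the confounding in place.

Is the remainder large enough to matter? Your expected correlations imply a mercury–depression correlation of about −0.14 (0.4 × −0.35) through fish alone, with no effect of mercury at all. If the binary variable captures, generously, half the variation in habitual intake, about −0.07 remains. That corresponds very roughly to an odds ratio of 0.9 per doubling, and poorer measurement would take it lower. The bias runs in the direction of your result and is of comparable size. A sample of 6,900 simply estimates the biased association more precisely.

You could conclude that higher mercury is associated with lower odds of depression under this adjustment. You could not conclude that mercury is protective, or that it is harmless, since a modest adverse effect could be masked.

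Refit using the NHANES 30-day fish and shellfish frequencies by species, add dietary omega-3 intake, and examine non-consumers separately. Movement of the odds ratio towards 1 would support confounding by fish, although some inverse association could persist because those measures are also imperfect.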